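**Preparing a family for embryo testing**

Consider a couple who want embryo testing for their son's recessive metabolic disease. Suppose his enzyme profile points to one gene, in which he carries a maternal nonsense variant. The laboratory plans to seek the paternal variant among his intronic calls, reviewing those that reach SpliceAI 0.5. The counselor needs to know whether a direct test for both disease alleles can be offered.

The offer depends on the paternal allele surviving the filter. In humans, SpliceAI 0.5 rejects about nine of every ten known pathogenic branchpoint variants, as does CADD 20. Some damaging ones receive a SpliceAI zero. The family could therefore be refused a feasible test.

Use BPHunter to find paternal variants overlapping mapped branchpoints, ignoring both predictors. Rank those scoring 3 or above, beginning with whole-motif deletions and changes at the branch nucleotide or two bases before it. Compare the son's RNA with controls, and take a variant with confirmed missplicing forward for clinical classification and embryo test design.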